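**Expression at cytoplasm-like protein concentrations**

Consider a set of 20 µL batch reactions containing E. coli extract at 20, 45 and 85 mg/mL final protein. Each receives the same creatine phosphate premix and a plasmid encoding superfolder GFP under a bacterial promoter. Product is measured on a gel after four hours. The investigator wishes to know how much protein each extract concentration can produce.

Yield in such a series depends on a nucleoside triphosphate (NTP) optimum that shifts upward as extract increases. A shared premix therefore handicaps the densest reaction, which may make only a fraction as much as the most dilute, even after magnesium adjustment.

Titrate NTPs separately at every extract concentration, using single, double and triple strength. Single strength is 1 mM each of ATP and GTP with 0.67 mM each of CTP and UTP. Then readjust magnesium and compare the best yields. Double or triple strength typically repairs much of the deficit in dense extract, although it can suppress dilute reactions.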